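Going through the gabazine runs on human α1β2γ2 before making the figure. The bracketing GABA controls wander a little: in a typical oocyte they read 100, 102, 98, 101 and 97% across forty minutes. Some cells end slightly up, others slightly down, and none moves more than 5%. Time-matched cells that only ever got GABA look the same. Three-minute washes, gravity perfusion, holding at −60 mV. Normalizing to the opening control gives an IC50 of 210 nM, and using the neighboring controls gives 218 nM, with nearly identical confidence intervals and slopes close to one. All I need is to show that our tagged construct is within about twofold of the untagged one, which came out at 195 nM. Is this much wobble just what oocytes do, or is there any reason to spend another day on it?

That much wobble is just what oocytes do, and I wouldn't spend another day on it. Controls that stay within 5% over forty minutes are very good for gravity perfusion. They move in both directions and match your GABA-only cells, so there is no sign of meaningful rundown or incomplete gabazine washout.

You have also already done the useful check. Changing the normalization moves the IC50 by about 4%, and the tagged construct comes out at 1.08 or 1.12 times the untagged value, both far inside your twofold margin. Use whichever normalization you used for the untagged receptor.

For the write-up, report the tagged to untagged IC50 ratio with its 95% confidence interval, since that supports similarity more directly than a nonsignificant difference does. Fit each oocyte separately, calculate the difference in mean log IC50 and its interval, and take the antilogs. An interval within 0.5 to 2 establishes your claim.

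In the figure, overlay the two curves and give the IC50s, Hill slopes, and numbers of oocytes and batches. Include the GABA concentration and its EC level, because gabazine is competitive and its IC50 depends on them. One sentence in the methods covers the wobble: "Bracketing GABA controls varied by no more than 5%, and normalization to initial or neighboring controls gave similar IC50 values (210 and 218 nM)."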